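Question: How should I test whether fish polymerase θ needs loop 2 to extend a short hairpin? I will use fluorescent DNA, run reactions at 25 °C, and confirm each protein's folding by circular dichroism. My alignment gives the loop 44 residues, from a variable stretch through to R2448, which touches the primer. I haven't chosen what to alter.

Best answer: Most people would worry about misfolding, but your spectra will cover gross damage.

Look instead at whether the piece you remove has a second job. When two functions share a part, altering it disables both, and the one you had in mind takes all the blame. Swapping tyrosines for phenylalanines in a bacterial kinase's tail, for instance, prevents phosphorylation but probably also breaks a contact between subunits, which can reverse the conclusion.

Your annotated loop includes a hinge that positions the primer. Remove all 44 residues and extension will plummet, making the flexible body look essential. Yet keeping R2448 while deleting the other 43 leaves roughly normal hairpin activity.

So map both endpoints onto a DNA-bound structure and cut within the disordered interior, sparing every contact. If you also make the full deletion, pair it with an R2448 add-back. Change that arginine to alanine in intact enzyme too, which should impair extension. Titrate everything over a thousandfold range and compare how much enzyme gives equal conversion.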